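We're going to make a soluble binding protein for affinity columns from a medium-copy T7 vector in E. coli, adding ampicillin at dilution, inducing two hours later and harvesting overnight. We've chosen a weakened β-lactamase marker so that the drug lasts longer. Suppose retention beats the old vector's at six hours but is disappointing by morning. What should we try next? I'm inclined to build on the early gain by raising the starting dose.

Your next move assumes that you know why the first one helped. But a modification can succeed through a side effect, and then pushing harder on its intended effect gets you little.

You intend the weak marker to preserve ampicillin, and its side effect is to relieve cells of some enzyme synthesis. In induced cultures like yours, the early gain is about as large with no ampicillin at all, so that relief is the likelier cause, though it isn't proven. You would be reading the gain as evidence for selection, and raising the dose towards 100 µg/mL could kill your weakly resistant carriers.

Try leaving the drug out first. Grow old and new vectors with and without ampicillin, induced and uninduced, and plate every few hours on plain agar and on about 20 µg/mL ampicillin, having checked that carriers plate fully. If the new vector's lead shrinks without drug, selection is contributing. If the lead persists, don't credit selection, and treat replenishing the antibiotic as a separate, untested idea. Either way, expect this marker only to delay loss, and use the time course to choose an earlier harvest to test for yield.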